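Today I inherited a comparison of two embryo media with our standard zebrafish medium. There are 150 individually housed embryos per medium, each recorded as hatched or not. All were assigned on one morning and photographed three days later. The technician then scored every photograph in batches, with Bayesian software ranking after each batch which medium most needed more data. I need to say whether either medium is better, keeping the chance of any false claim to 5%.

Do those rankings matter? If they had decided which arms continued, expected-loss dropping might have locked in an early fluke and raised familywise error, and the design could have needed a longer first stage. But every embryo was assigned beforehand and every photograph was scored, so the rankings changed nothing.

I'll treat this as the fixed design it is. I'll simulate three groups of 150 with a common hatching rate, confirm that our final rule names a winner at most 5% of the time, and apply it once to the complete counts.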